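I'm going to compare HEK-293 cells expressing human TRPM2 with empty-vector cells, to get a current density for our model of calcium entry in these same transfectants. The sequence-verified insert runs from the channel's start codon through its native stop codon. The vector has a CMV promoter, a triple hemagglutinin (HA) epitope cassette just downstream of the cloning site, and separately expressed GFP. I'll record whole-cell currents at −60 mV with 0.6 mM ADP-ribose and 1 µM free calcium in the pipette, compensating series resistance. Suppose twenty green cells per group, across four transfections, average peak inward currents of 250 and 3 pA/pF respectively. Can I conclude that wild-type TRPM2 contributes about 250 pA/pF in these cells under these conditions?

The first thing to establish is whether the expressed channel is really wild type. A triple HA cassette downstream of the insert could matter, because the C-terminal NUDT9-homology domain of human TRPM2 is involved in gating by ADP-ribose. However, the verified insert retains its native stop codon, so translation ends before the cassette. GFP is expressed separately, and the channel therefore carries neither tag.

The next issue is whether the current belongs to TRPM2. Pipette calcium could activate endogenous conductances, and seal leak or transfection itself could add inward current. The empty-vector cells share those conditions and give only 3 pA/pF, about one percent of the signal. ADP-ribose at 0.6 mM with 1 µM calcium is an appropriate stimulus, and background current would have to rise many times over to alter the attribution materially.

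Voltage error deserves an estimate, since the currents are large. A 15 pF cell would pass about 3.75 nA. With an illustrative series resistance of 5 MΩ and 80 percent compensation, the error would be about 4 mV. Because TRPM2 has a nearly linear current-voltage relation reversing near zero, that means an underestimate of roughly six percent, which is tolerable for an approximate density.

Expression from a CMV promoter will vary between cells and need not resemble native levels. That would undermine extrapolation to a tissue, but the model describes these same transfectants, so their overexpression is part of the quantity wanted. Twenty cells per group across four transfections reasonably sample that variation, with the mean applying to the green population from which they were drawn.

Finally, TRPM2 passes monovalent cations as well as calcium, and a peak need not be sustained. The proposed conclusion, though, concerns total peak current under specified conditions, which is exactly what is recorded.

None of these concerns overturns the interpretation, and the experiment should go ahead as planned. With those results, you can conclude that wild-type TRPM2 contributes about 250 pA/pF of peak inward current at −60 mV in these cells under these conditions.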